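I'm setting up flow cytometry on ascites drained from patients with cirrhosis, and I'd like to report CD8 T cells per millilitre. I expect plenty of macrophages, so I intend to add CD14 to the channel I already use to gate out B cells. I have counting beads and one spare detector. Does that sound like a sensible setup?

Use the spare detector for CD14. Genuine CD8 T cells carrying it occur in cirrhotic ascites, so dumping it would undercount them. In liver, their share varies by donor and they are strong cytokine producers, though that strength isn't established in ascites. Reported frequencies differ across labs, so compare counts with and without them in a few fluids, setting the boundary by fluorescence-minus-one. Block Fc receptors, exclude macrophages through lymphocyte scatter, strict singlet and CD3 gates, and keep CD14-positive CD8 cells in your per-millilitre figure.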